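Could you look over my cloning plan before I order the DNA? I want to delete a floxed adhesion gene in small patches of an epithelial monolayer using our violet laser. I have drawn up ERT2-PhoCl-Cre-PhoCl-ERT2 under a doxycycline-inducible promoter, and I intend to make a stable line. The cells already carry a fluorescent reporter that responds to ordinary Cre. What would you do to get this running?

Your Cre is tethered at both ends, so complete release takes two cleavages. In stable, inducible lines, that arrangement can change colour yet fail to recombine. Order Cre-PhoCl-ERT2-linker-ERT2 instead, with full-length Cre and nothing fused ahead of it, so that one break sheds both anchors. Some dark activity will persist. Limit it with about 2-10 nM doxycycline for 24 hours, then wash and illuminate straight away. Support for this layout is still limited, so compare reporter switching in lit and unlit induced wells after five to six days.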